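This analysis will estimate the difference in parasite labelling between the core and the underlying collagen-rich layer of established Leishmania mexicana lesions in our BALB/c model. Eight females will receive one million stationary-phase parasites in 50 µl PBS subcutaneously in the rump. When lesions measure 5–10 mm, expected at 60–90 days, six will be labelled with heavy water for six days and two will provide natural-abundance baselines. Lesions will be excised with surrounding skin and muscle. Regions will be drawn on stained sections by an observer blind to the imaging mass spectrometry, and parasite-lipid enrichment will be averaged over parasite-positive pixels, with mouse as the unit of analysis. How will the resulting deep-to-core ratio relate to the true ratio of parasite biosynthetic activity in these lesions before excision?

Let's start with how these lesions arise. A million parasites placed under the skin could populate deep, collagen-rich tissue that a small intradermal inoculum might not reach. That would matter if we were generalising to sand fly infections. Here, though, we are comparing our measurement with the truth in these same lesions. However the deep parasites got there, their labelling reports their synthesis, so the route does not bias our ratio.

Next we ask whether the two regions are measured on equal terms. Heavy water equilibrates within hours and passes readily through collagen, whereas we would need a delay of days to distort a six-day exposure much. Collagen may change ion yield, and parasites may be sparser at depth, but enrichment is a ratio among isotopic forms of the same lipid, so those effects largely cancel. Using parasite-positive pixels limits dilution by background, and our two unlabelled mice show whether the baseline differs between regions. Taking the underlying muscle also keeps the deep layer in the sample.

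Finally, we know that labelling bends towards a plateau, so the faster region is slightly understated. As a rough illustration, if the core replaces half its lipid in six days and the deep layer works at a quarter of that rate, the deep layer replaces about 16%. We would measure 0.32 for a true ratio of 0.25. Erasing the contrast would require both regions to approach saturation, which is unlikely over six days for slow-growing lesion amastigotes.

So we expect the deep-to-core ratio to be a fair estimate of relative parasite lipid synthesis over the six days before excision, correct in direction and approximate size, with some compression towards one. If we want a strict rate ratio, we can express baseline-corrected enrichment as a fraction f of each lipid's expected plateau and compare −ln(1 − f) between regions within each mouse.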